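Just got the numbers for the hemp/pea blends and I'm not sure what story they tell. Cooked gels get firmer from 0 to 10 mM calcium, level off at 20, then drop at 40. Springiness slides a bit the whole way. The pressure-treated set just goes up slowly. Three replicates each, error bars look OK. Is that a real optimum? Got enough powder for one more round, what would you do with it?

It's probably a real, broad hardness optimum around 10 to 20 mM, provided the drop at 40 clearly exceeds the scatter and your replicates were separate batches. Moderate calcium links proteins, while excess gives coarse aggregates, which fits the falling springiness. Pressure builds a different network, so its peak may lie higher.

If calcium thickens your raw mix, the drop could also be trapped air, which heat merges into voids and pressure shrinks. Slice gels from each treatment and compare holes.

I'd run cooked gels at 0, 10, 15, 20, 30 and 40 mM, with three independent batches, matching pH because calcium lowers it. Add 40 and 60 mM pressure samples with a zero control if powder allows. If it's tight, keep just 0, 15 and 40 cooked. If you find holes, include a 40 degassed before gently adding calcium, and see whether they shrink and firmness recovers.

Weigh the liquid released too. More weeping at 40 supports coarse aggregation, whereas a drop that vanishes at matched pH points to acidification.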